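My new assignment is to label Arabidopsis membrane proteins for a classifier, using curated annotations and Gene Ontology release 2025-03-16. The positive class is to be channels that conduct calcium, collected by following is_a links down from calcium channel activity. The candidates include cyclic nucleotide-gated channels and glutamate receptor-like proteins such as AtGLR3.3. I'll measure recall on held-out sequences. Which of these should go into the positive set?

AtGLR3.3 and this release ring a bell. When someone collects amino acid transporters, a faulty is_a link pulls in the glutamate-gated channel branch, GO:0004970, even with curated evidence. That label is false because glutamate opens the channel while inorganic ions go through it. For that class, the branch has to be cut.

My class, though, is defined by calcium passing through a channel. AtGLR3.3 conducts calcium, so it is a true positive, whichever molecule opens it. I'm starting from calcium channel activity, and the bad connection to amino acid transport plays no part in my selection. Throwing out glutamate-gated channels would cost me real members and leave the classifier with a narrower picture of calcium channels.

So I'll list calcium channel activity and its is_a descendants, match the curated annotations, and count each protein once. I'll give the contributing definitions and families my normal read-through. Cyclic nucleotide-gated and glutamate-gated channels with support for conducting calcium both go in, and I'll propagate as usual with no pruning.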